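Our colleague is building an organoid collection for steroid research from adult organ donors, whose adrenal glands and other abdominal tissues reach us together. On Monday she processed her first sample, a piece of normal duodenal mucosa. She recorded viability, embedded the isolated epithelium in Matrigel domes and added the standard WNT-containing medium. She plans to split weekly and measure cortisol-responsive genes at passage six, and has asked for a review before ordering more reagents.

The plan is sound, and she should order what she needs.

Domes become a concern when the starting cells come from adult human adrenal cortex. Those cells have a limited ability to multiply and produce organoids by joining with one another, which a surrounding gel probably hampers. When embedded, they tend to grow attached, and the majority do not make it through passaging. The default for them, on modest evidence, is matrix-free suspension in low-adhesion wells, with harvest by the third passage.

Monday's sample, however, was duodenum. Its crypts contain self-renewing stem cells, each capable of founding an organoid, and basement membrane matrix is their established support. Neither the delivery of adrenal glands alongside it nor the cortisol readout changes that biology. Passage six is also well within the normal life of an intestinal culture.

She should continue feeding every two to three days. When the domes become crowded, she should release the organoids in cold medium, break them into fragments and embed those in fresh Matrigel, then run her experiment as scheduled.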